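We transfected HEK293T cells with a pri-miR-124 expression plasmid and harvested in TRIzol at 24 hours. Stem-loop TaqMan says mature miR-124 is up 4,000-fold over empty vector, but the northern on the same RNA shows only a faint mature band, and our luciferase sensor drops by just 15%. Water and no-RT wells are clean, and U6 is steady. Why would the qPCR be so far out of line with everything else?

Most likely, leftover plasmid and a low baseline are exaggerating a small amount of miR-124. I would check these in order:

1. The assay is reading plasmid DNA, which carries through TRIzol. Most of this signal needs reverse transcriptase, probably because it also copies DNA, so no-RT wells can stay clean. Reverse transcribe matched DNase-treated and mock-treated aliquots. If miR-124 drops relative to U6, treat every sample. Run plasmid alone with and without DNase to confirm detection and digestion.

2. The baseline is near zero. HEK293T cells have almost no miR-124, so if empty vector reads around Ct 35, a 4,000-fold rise only brings you to 23. Run a synthetic miR-124 standard curve through the RT and estimate copies per cell. Repression generally takes hundreds to thousands of copies.

3. The assay is also reading unprocessed RNA. Stem-loop RT favors the mature form, but abundant primary transcript or precursor can contribute, and no-RT wells won't reveal that. Look for larger species on the northern, then gel purify the 18 to 25 nucleotide fraction from DNase-treated RNA and repeat the qPCR with a spike-in for recovery. If most of the remaining signal disappears, longer RNA was responsible.

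4. Harvest was early or delivery was poor. Try 48 hours, check transfection with GFP, and use less sensor plasmid so it doesn't swamp the miRNA.

Start with DNase and the standard curve, and load known amounts of the same synthetic RNA on the northern to compare the methods directly. A miR-124 mimic at about 10 nM will show whether the sensor responds. If mature levels stay low, reclone the hairpin with at least 100 nucleotides of native flank on each side.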